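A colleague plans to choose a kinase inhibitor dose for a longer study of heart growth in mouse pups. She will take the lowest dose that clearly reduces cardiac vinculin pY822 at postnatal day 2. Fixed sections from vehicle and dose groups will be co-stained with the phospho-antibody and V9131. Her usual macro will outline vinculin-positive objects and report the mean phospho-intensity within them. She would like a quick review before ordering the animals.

Replace the macro's vinculin outlines with outlines of whole cardiomyocytes. In hearts this young, V9131 marks adhesions, whereas the bulk of pY822 staining is punctate and cytoplasmic. The present plan would choose a dose while ignoring much of the specific signal, and any response in that excluded pool would go unseen.

The revised run needs alpha-actinin to identify myocytes, along with single-stain and no-primary controls. It should also include homozygous Y822F hearts from postnatal day 2. The puncta are lost in newborns with this mutation, making it the appropriate test of specificity. A punctum should never be rejected merely for lacking V9131 staining.

She should acquire thin confocal stacks of complete cells at matched settings, check the separate and combined channels, and fix one threshold from the negative controls. For each pup, she should total the background-corrected pY822 above that threshold across cytoplasm and junctions, then divide by the cell area measured.

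With those changes, she can proceed and select the lowest dose that clearly lowers this whole-cell value relative to vehicle.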